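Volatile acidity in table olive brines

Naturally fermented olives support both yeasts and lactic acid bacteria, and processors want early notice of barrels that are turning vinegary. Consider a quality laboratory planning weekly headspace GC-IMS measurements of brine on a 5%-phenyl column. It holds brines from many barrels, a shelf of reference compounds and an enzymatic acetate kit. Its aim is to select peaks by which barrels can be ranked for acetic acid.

The tempting choice is whatever lines up with an acetic acid standard. Kefir shows the weakness of this: on one setup, two of those positions are closely matched by ethyl acetate and a third by diacetyl, and hundreds of mg/L of the acid may go unregistered. A ranking built on such peaks can reflect fruity and buttery compounds. Experience differs from one laboratory to another, and other 5%-phenyl systems separate the compounds or detect the acid. For olive brine, establish what your own system does.

1. Determine acetate in the brines with the kit. This gives the liquid's content but does not identify any headspace signal.
2. Record acetic acid, ethyl acetate and diacetyl in separate vials under the sample conditions, noting shared positions.
3. Take a brine showing the candidate peaks and examine similar brines at least as rich in acetic acid. If the peaks are missing from them, give provisional aroma identities only to those that agree with your own standards.
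4. Divide one brine, fortify half to twice its assayed acid as a first attempt, equalise the pH and run both halves.
5. Where diacetyl and the acid coincide, and the equipment allows, bring the drift tube to about 120 °C. Diacetyl then arrives earlier, away from the acid. Repeat all three standards at that temperature.
6. Where either aroma remains unresolved, try a polar column and check the standards on it.

Will this assure a usable acid peak? It reliably eliminates peaks that ignore added acid, although one that grows can still contain an aroma compound. Heating does move diacetyl, but 120 °C is not established for every instrument, and heat should not be counted on to resolve ethyl acetate or recover an absent acid signal. The polar column is a sensible attempt rather than a promised cure.

Rank barrels by the kit until a peak proves both distinct and responsive in brine, then adopt that peak for routine work.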